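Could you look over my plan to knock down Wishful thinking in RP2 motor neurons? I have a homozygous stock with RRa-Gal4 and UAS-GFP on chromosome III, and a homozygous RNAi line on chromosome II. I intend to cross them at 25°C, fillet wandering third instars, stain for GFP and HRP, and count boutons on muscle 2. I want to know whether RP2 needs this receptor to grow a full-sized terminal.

Bring the driver in from both parents. Your cross supplies one driver-GFP chromosome (D), which at third instar labels essentially only aCC, on muscle 1. RP2 could look normal because it was barely targeted. Two copies add RP2, with terminals on muscles 2, 9 and 10.

Use double balancers to build RNAi/RNAi; D/D, cross that to D/D, and dissect the RNAi/+; D/D offspring alongside D/D controls.

Labs differ on this dosage effect, so first stain a few larvae of the final genotype for GFP and HRP, and confirm both labeling and knockdown in RP2.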